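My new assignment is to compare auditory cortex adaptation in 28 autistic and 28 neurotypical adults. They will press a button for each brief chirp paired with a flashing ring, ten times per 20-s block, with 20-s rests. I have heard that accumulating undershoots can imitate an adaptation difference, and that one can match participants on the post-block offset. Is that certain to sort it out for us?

No, matching is a sensible opening move that may not cleanly separate the two. Under linear summation at this timing, weaker undershoots raise the plateau and barely move the onset, even with adaptation absent. That is likely an ingredient in some real gaps too.

I will measure onset, plateau and offset, then compare offset-matched subgroups if offsets differ. Given comparable onsets, a gap that remains is most likely at least partly adaptation. If it shrinks, I will test whether summed undershoots from isolated events predict it before crediting them.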